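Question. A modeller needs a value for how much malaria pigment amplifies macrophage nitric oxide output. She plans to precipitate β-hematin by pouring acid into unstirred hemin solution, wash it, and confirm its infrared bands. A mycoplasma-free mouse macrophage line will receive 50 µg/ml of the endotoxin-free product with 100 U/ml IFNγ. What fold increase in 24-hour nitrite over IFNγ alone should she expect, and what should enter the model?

Model answer. Microbial contamination could distort nitrite, but both usual sources are excluded here.

The weakness is that a manufactured particle replaces a natural one, with its chemistry confirmed and its dimensions left to chance. Smaller particles expose more surface per unit mass, so a fixed weight need not be a fixed stimulus.

Fast, unstirred acidification favours aggregates of roughly 0.1 µm crystallites, whereas parasites make crystals of 0.5–1 µm. Infrared bands cannot distinguish them. She should expect about a threefold increase, against twofold for parasite-sized synthetic crystals, probably because of the extra surface. The model's pigment-dependent increment would thus be doubled by a detail of synthesis.

Neither figure can simply be adopted for natural pigment, which carries lipids and, on limited evidence, can be more stimulatory than acid-precipitated material. Nor can she divide by the size ratio, because activity changes far less than size. She should stir during dissolution, add propionic acid dropwise with stirring over 20 minutes to about pH 4, and anneal unstirred at 70°C for 18 hours. After confirming uniform 0.8–1.0 µm crystals by scanning electron microscopy, she should run them beside natural pigment at equal heme doses and take her parameter from that comparison.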